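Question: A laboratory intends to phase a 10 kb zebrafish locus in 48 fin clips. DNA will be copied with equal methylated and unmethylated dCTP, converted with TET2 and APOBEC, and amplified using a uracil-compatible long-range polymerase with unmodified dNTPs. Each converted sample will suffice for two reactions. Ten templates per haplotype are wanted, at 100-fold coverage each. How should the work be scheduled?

Model answer: The plan commits scarce samples to a routine amplification after changing much of their sequence. Where long molecules have been converted this heavily, ordinary conditions can produce almost nothing of full length. With the mechanism unknown and the evidence confined to a human region, the same trouble in fish is plausible but unproven.

Processing all 48 together could consume half of every sample without delivering the required templates. Extra sequencing could not recover molecules that never amplified.

The schedule should therefore begin with a test of 5-methyl-dCTP in the post-conversion PCR, since using it there as well as in the first copy can rescue long templates. Convert DNA from a spare fish and split it. Amplify one portion with unmodified nucleotides, and the other with 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining nucleotide, using an enzyme that incorporates the analogue. Compare full-length yields between 15 and 30 cycles, and allow time to vary the methylated fraction. Release the 48 samples and book sequencing only when a recipe gives enough 10 kb product.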